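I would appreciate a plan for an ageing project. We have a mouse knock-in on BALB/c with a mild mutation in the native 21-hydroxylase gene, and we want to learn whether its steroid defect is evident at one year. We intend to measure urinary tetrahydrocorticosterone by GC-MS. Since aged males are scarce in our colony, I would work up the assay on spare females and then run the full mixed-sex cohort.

Put males in the pilot, even though they are scarce. Urine collection lets you keep them, and an assay that works in females can still tell you nothing about males.

In 20-week-old humanized CYP21A2-R484Q mice on C57BL/6NCrl, tetrahydrocorticosterone can be undetectable in wildtype male urine, for reasons that remain unclear. No reduction can then be seen in mutants. In those same mice, progesterone accumulates and a tetrahydroprogesterone with three more hydroxyl groups rises in mutants of both sexes. Your allele, background and age differ, so regard the male blank as a risk and this metabolite as the first thing to try.

1. Set aside three or four mutants and three or four wildtypes of each sex at one year. Younger spares might favour a different marker.
2. House them in metabolic cages for a 24-hour collection, and keep the urine at −80 °C.
3. Acquire full-scan GC-MS data so that unexpected peaks are recorded too.
4. Measure the candidate together with pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone. The simpler metabolites expected from human metabolism may serve well in your line.
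5. Correct for creatinine or express results per 24 hours, then compare genotypes separately in each sex.
6. Inspect the wildtypes for tetrahydrocorticosterone. Abandon it for any sex in which you cannot detect it, and retain it as support where you can.

If you end up relying on the hydroxylated metabolite, describe its structure as tentative. An increase would support a persisting enzyme block, but it would not tell you how much glucocorticoid your males produce. For that question, add plasma corticosterone.

Let the pilot decide the cohort assay. Take a conventional marker if it has an authentic standard and separates genotypes equally well. If the hydroxylated metabolite alone succeeds, adopt it and validate it in animals outside the pilot. If none succeeds, pursue other peaks enriched in mutants or measure plasma progesterone.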